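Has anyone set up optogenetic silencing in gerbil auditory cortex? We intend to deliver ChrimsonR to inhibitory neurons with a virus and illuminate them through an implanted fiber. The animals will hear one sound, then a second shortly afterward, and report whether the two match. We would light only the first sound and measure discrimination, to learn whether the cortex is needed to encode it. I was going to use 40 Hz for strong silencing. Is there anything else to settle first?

A quick experiment at 40 Hz could blame encoding of the first sound for a deficit that really arose in the gap or during the second sound. You would be assuming that the cortex recovers when the light goes off.

In mouse secondary motor cortex, with viral ChrimsonR in GABAergic cells, that assumption fails for fast trains. Just 10 Hz, with 2 ms pulses at 2 mW, suppresses neighboring cells completely, and higher rates leave them inhibited afterward. The mouse lateral superior colliculus needs 20 Hz for full silencing, so rates differ even within a species. Neither figure is established for gerbil auditory cortex, and you should measure your own.

1. Prepare recording animals with the same virus, titer and expression time as your behavioral group. The mouse settings assume at least two months of expression.
2. Record with an optrode while they are awake. Begin with 635 nm light, 2 ms pulses and 2 mW at the patch cable tip.
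3. Shuffle no-light trials with trains at 5, 10, 20 and 40 Hz, each lasting as long as your first sound. Collect roughly 20 of each, with enough rest for firing to recover fully.
4. Remove units that the light excites, because their extra spikes hide the suppression of the others.
5. Compare the remaining firing with no-light trials, both during the train and after it. Look especially at the times when the gap and second sound would occur.
6. Reduce the rate if cells stay quiet after the train, and increase it if they fire between pulses. If no rate clears both tests, change the power or pulse width and repeat.

Keep 40 Hz if it proves necessary for full silencing and recovery is prompt. Otherwise, take the lowest rate that passes both tests into your discrimination sessions.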